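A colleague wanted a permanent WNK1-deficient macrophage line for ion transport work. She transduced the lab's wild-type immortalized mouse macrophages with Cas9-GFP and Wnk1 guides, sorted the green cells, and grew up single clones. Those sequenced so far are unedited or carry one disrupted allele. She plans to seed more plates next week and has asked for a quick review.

More plates are unlikely to help. Losing WNK1 promotes NLRP3 inflammasome activation, so her nulls probably die by pyroptosis before forming colonies, although this death is inferred rather than observed. She should repeat the editing in immortalized macrophages lacking NLRP3, ASC or caspase-1, where roughly one clone in five should be null. Screening 30–40 by sequencing and immunoblot should give several, with controls taken from the same parent. If later work requires the inflammasome, she should expand floxed Wnk1 CreERT2 macrophages, induce deletion, and assay promptly without cloning.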